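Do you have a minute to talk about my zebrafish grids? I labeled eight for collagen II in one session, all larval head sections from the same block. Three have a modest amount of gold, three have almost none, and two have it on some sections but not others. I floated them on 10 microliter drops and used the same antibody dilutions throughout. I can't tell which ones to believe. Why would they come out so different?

My best bet is uneven contact with the drops, especially where sections on one grid differ. Ten microliters evaporates readily, and a bubble or partial wetting can leave sections without antibody. Next time, use 30 to 50 µl in a humid chamber, check that each grid floats section side down, and never let it dry between transfers.

The other possibility is anatomy, since larval cartilages are small and sections can miss them. Reexamine the blank sections for chondrocytes. If cartilage is absent, little gold is expected, and toluidine blue sections will help you find it again. If the same cartilage labels in one section but not its neighbor, blame handling.

Provisionally believe grids with gold over cartilage matrix and clean nuclei, but repeat with a no-primary control before quantifying.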